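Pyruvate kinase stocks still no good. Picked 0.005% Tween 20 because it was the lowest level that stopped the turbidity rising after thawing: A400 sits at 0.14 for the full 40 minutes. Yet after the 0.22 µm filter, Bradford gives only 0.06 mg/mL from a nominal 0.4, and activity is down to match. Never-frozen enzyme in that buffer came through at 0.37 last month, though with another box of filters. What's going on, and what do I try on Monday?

My best bet is that the enzyme has already aggregated during freezing or thawing, and the filter is removing the aggregates. An A400 of 0.14 against buffer is appreciably turbid, since a clear protein solution at 0.4 mg/mL should read close to zero. The damage happens before you start recording and the largest particles dominate the signal, so the trace can be flat with nearly all the protein insoluble. Your screen may have picked a Tween level that halts further clumping without preventing the initial damage.

The other candidate is binding to the new filters, especially if they are nylon or mixed cellulose ester, or you filter a small volume. That wouldn't explain the turbidity, but it could add to the loss.

On Monday, thaw one aliquot and measure Bradford and activity on three portions: untreated, the supernatant after 10 minutes at about 16,000 g, and filtered. Blank with the same Tween buffer. Also put never-frozen enzyme through a new filter, and read its A400. If spinning alone loses most of the protein, it's aggregation. If the supernatant stays near 0.4 and fresh enzyme is lost on the filter, switch to low-binding PES or PVDF, or just spin instead. If never-frozen enzyme is cloudy too, look at the buffer pH and the starting stock.

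For aggregation, freeze small aliquots with 10% sucrose or trehalose, alone and with 0.01% or 0.02% Tween 20, all added before freezing, alongside your current recipe. Use a more concentrated stock if you can, ideally 2 mg/mL or more, as dilute protein suffers proportionally more at ice surfaces. If the buffer is sodium phosphate, which acidifies on freezing, change to HEPES at pH 7.5 with 100 mM KCl. Snap-freeze, thaw quickly in room-temperature water, and judge by soluble protein and activity recovered relative to unfrozen enzyme, aiming for about 90%. Choose both additive and dose from those recoveries, because keeping protein soluble can take far more additive than flattening the trace. Low levels of Tween do help some proteins, but only recovery will tell you whether yours is one.

I wouldn't try to rescue the cloudy stocks. If nothing survives freezing, keep the enzyme in 50% glycerol at −20 °C or as an ammonium sulfate suspension at 4 °C.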